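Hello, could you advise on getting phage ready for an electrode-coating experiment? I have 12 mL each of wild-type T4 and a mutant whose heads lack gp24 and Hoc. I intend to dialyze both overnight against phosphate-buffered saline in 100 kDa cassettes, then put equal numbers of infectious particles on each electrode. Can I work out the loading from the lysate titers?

Carrying the lysate titer forward is customary, but it assumes that both infectivity and volume survive the night unchanged. During hollow-fiber concentration into this buffer, T4 without gp24 and Hoc loses more infectivity than other tested variants. If that extends to dialysis, your mutant electrodes will be underloaded.

Dialyze a little of each strain first. Beside it, for equal time at equal temperature, keep unhandled lysate and a sample diluted at least 100-fold into the saline. Measure the volumes and run replicate plaque assays on what goes in and comes out. The fraction recovered is titer × volume afterward divided by titer × volume beforehand. Compare that fraction between strains.

A decline in unhandled lysate calls for shorter or colder handling. If dilution alone does harm, try phosphate-free saline with 5–20 mM calcium chloride first. If only the cassette loses phage, assay the bath and a rinse, and compare a Sepharose 4B column.

The scientist replies, "What actually hurts the mutant? Would knowing change the plan?"

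The expert answers, "That's unsettled. Hoc might brace the head against flow, exchange might strip away something protective, or a major capsid protein substitution shared by the most sensitive strains might be responsible. The pilot measures your loss in any of those cases. Run it, then load the electrodes from fresh titers of the finished stocks."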